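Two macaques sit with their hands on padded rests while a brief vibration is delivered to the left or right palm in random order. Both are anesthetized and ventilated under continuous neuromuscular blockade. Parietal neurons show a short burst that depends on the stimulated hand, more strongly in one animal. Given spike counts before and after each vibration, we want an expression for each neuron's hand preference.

Write each count as baseline + stimulus response + movement contribution + noise. In awake animals awaiting a reach, tiny instruction-specific movements can make the third term differ between sides, so one first tries decoding the instruction from residual motion. Here, anesthesia and blockade remove that term, and the ordinary contrast applies.

Subtracting an equally long baseline leaves response plus noise, and averaging shrinks the noise. Therefore, preference = mean(left count − baseline) − mean(right count − baseline). Test it against shuffled side labels within each monkey, and interpret it as sensory tuning.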